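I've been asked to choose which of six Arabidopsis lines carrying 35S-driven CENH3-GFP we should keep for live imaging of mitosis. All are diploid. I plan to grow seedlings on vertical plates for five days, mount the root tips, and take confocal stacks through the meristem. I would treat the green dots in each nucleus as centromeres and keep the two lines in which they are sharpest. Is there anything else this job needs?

Can I take those dots at face value? The case in which I couldn't is the Arabidopsis anther. Male meiocytes, tetrad spores and newly freed microspores typically contain a single green dot even with no transgene, and it lasts until the mid-uninucleate stage. For chromosome counts there, I'd use the WOX2 promoter and try late uninucleate spores, expecting a modest undercount. Since labs don't all get the same result, I'd first check the stages against nontransgenic and diploid reporter plants at matched settings.

But my material is the root of a five-day-old seedling, which contains none of those cells. The 35S promoter gives no signal in spores, but it works in roots, where this fusion labels centromeres. I'm also looking for several dots per nucleus, up to about ten in a diploid, with close neighbors sometimes merging.

So the ordinary reading holds. I'll image all six lines at one laser power and gain, read the nuclear dots as centromeres, and keep the two with the best contrast and healthy root growth.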